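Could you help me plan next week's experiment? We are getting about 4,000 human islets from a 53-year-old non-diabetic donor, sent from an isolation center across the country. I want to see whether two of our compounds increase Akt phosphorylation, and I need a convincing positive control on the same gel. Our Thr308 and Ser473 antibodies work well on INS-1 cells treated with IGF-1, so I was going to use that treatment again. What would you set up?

Make your positive control IGF-1 plus MSDC-0160. Islets like yours often respond poorly to ligand regardless of the donor's health. Chronically elevated mTOR/S6K1 activity interferes with IRS proteins downstream of the receptor, so a bigger dose is no dependable fix. MSDC-0160 activates AMPK and quiets mTOR, which can let the signal through.

1. Give the islets a night at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose.
2. Transfer 150 by hand into 1 mL of the same medium for each condition, leaving the serum in.
3. Prepare vehicle, 100 ng/mL IGF-1, and MSDC-0160 at 10, 20 and 50 µM both with and without IGF-1. Match the solvent throughout.
4. Pretreat an extra combination well with LY294002. Blocking PI3K should eliminate the increase.
5. Test each of your compounds with and without IGF-1, because a sensitizer can appear inert by itself.
6. Incubate for 90 minutes at 37°C, wash in cold buffer, and sonicate in lysis buffer with protease and phosphatase inhibitors.
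7. Blot for both Akt sites, total Akt, phospho-S6 (Ser235/236) and total S6.
8. For each site, calculate fold change as the treated phospho-Akt/total Akt ratio divided by the same ratio for this donor's vehicle. Adopt the lowest MSDC-0160 dose at which the combination clearly exceeds vehicle and IGF-1 alone at both sites.
9. Verify that phospho-S6 declines against total S6, and adjust the sensitizer dose if it doesn't.

Leave lithium out, as it can prevent the rescue. Rapamycin can also restore signaling, but it is hard to reverse and may inhibit mTORC2, which phosphorylates Ser473.

The evidence is modest and other groups' results are mixed, so measure the benefit yourself. Include a brief IGF-1 pulse after serum starvation, with its own starved vehicle well. If ligand alone succeeds across your preparations, you can drop the sensitizer.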